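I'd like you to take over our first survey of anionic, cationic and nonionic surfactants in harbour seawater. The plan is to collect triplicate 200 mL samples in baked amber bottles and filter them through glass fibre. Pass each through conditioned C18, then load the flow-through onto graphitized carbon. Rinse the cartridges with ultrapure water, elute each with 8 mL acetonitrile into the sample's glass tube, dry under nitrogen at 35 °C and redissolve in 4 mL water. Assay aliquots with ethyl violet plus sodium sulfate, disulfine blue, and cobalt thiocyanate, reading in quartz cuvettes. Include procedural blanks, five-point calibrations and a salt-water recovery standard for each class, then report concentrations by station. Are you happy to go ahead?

Let's follow a sample from bottle to cuvette. Salt is the obvious worry, since seawater anions can carry cationic dyes into the solvent. But we rinse the cartridges and redissolve in pure water, so little should reach the assays. Drying at 35 °C is gentle for these largely involatile compounds. Cationics can stick to glass, and acetonitrile may leave charged surfactants on the cartridges, but recovery standards taken through the whole procedure should expose those losses.

Now consider what the dyes need. Ethyl violet and disulfine blue each extract a surfactant by pairing with it. That works for a standard containing one class, or a wastewater dominated by one, because the dye has little competition. We are putting both cartridge eluates into one tube and concentrating everything fiftyfold. Anionic and cationic surfactants can then form tight, hydrophobic, colourless pairs with each other, which the dyes may not displace. Anionics are probably in excess, so we could read them somewhat low and find almost no cationics even where they are present. Differences between stations could reflect the balance of charges as much as the amounts.

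Would our controls notice? Blanks contain neither partner, while the calibrations and separate recovery standards contain only one, so all could look excellent. Cobalt thiocyanate also responds to some ionic surfactants, giving us another reason to separate the classes. It is fairly insensitive too, but its calibration will show which stations fall below detection.

I would take this on with two changes, being fairly confident that masking is a real risk, though unsure of its size here. We should separate the classes by ion exchange, in methanol to loosen the pairs, before the final drying and assays. We should also spike all three classes together into harbour water, with anionics in excess, and confirm recovery against unspiked water before surveying the stations.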